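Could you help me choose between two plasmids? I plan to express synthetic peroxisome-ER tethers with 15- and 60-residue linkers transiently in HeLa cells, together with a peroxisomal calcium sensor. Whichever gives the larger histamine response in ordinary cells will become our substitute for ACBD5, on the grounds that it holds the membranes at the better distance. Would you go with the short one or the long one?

A linker swap can change how well a tether reaches peroxisomes and where they sit. The evidence is qualitative, from one linker pair in HeLa cells, but it means your winner need not have the better spacing. A tether that boosts calcium uptake in ordinary cells can also give no detectable rescue after ACBD5 depletion.

Start by imaging both constructs against a peroxisome marker 24 hours after co-transfection with your sensor. Compare targeting and position in cells of similar total tether brightness. If they differ, first try matching cells on peroxisomal tether signal and position. If there is hardly any overlap, redesign.

Next, run both tethers and a non-bridging control under control and ACBD5 siRNA. Transfect siRNA 72 hours before imaging and plasmids 24 hours before. Score the rise after 100 µM histamine in calcium-free buffer, and test the tether-by-depletion interaction across independent transfections.

Leave distance out of your claim unless electron microscopy shows different gaps with matching targeting, position and contact extent. Choose the plasmid that restores the rise in depleted cells, whatever its length.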